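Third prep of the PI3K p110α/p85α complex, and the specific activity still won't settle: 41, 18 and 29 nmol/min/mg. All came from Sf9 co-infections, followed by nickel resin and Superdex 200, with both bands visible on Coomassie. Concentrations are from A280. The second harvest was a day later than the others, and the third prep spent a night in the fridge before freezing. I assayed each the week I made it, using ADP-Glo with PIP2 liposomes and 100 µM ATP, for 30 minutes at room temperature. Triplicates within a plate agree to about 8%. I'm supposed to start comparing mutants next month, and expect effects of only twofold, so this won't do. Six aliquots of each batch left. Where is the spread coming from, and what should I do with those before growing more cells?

My best bet is that the preps contain different amounts of active, intact heterodimer. A280 also counts excess p85, which Superdex 200 resolves poorly from the complex, and damaged p110. The late harvest and overnight hold fit that ranking. However, you assayed on different days, so liposome variation could be responsible too.

Thaw one aliquot of each, spin, remeasure A280 and assay them on one plate with one liposome batch. Include an enzyme dilution series, 10, 20 and 30 minute points, ADP standards and no-lipid blanks. Keep ATP conversion below 10% and check that PIP2 isn't running out. Run the same samples on a gel against BSA standards to quantify full-length p110.

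If the activities converge, standardize liposome composition, extrusion and age. If they agree only after normalizing to p110, composition is the problem, so put the tag on p110 and consider a single virus carrying both genes. If they still differ, suspect inactive protein and check another aliquot for aggregation by analytical gel filtration. Repeat the plate on a second day before deciding.

Keep the best batch as a reference for every plate. For new preps, fix the harvest time, around 48 hours, and snap-freeze in 10% glycerol straight after purification. Make wild type alongside the mutants, with three independent preps each.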